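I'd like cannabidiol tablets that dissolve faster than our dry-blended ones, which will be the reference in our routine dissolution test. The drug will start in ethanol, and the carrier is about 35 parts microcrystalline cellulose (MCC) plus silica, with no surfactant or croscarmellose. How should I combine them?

The obvious route dries a drug solution on its filler, and solids dried together can release differently from solids merely mixed. A slowdown depends on the formulation. It can occur with ezetimibe, surfactant and croscarmellose, where MCC serves for flow and is best tried as a final dry addition.

In your formula, MCC and silica are themselves the carrier, and cannabidiol dried from ethanol onto them at this ratio releases roughly twice as fast as the dry blend. The advantage can survive in tablets that include a superdisintegrant. So knead the solution with the MCC and silica, dry and sieve as usual, then blend in about 4–8% superdisintegrant and compress. Results with MCC differ between labs, and your planned run against the reference will check the gain.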